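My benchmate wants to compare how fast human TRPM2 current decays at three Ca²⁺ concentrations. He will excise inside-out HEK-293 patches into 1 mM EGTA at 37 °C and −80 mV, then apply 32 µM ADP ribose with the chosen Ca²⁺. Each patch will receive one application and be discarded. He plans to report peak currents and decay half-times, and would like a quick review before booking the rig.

Use a fresh patch for every application, exactly as he proposes. That ensures that each decay comes from channels that have not already been driven into inactivation.

EGTA becomes a concern when a second response is used to judge reversibility. Human TRPM2 remains inactivated in it, whereas ligand-free, Mg²⁺-free 10 mM CDTA can return part of the current, a finding that is still preliminary and lacks any measured magnitude. He never asks a patch to recover, so EGTA only has to provide a quiet baseline, which it does.

He should keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in the solutions to maintain PIP₂ and block endogenous currents. For each patch, he should subtract the baseline, measure the peak, and time the fall to half that value. Interleaving the concentrations will spread day-to-day variation across the groups. Lower Ca²⁺ slows inactivation, so those recordings need to run longer.

The design answers his question, and he should book the rig and proceed with ordinary EGTA.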